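A blot band of the lipid carrier ApoE can strengthen after its sialic acid sugars are clipped off, with no protein added. The sugars possibly obstruct the antibody WUE-4, so heavily sugared samples read low however many replicates are run.

Similarly, some antibody fragments fail to appear on closed assemblies of HIV envelope protein under the electron microscope, though they bind single subunits. Adjacent subunits probably shield their site. In both cases, poor access may explain a consistent shortfall in binding.

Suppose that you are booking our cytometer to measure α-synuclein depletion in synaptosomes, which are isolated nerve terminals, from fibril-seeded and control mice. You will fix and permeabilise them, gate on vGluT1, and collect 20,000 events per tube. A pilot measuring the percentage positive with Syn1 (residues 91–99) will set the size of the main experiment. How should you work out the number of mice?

That calculation inherits any bias in the pilot. Syn1's site borders the fibril core, where packed α-synuclein could shield it much as sugars or subunits seem to above. Seeded samples would then yield too many negative events, inflating the effect and leading you to order too few mice. This is a suspicion for synaptosomes, based on limited work in sections.

Aggregation may make Syn1 report loss where protein remains, so we advise confirming with a distant epitope before fixing the numbers. Split each pilot preparation between Syn1 and a C-terminal antibody (130–140), each with its own negative control. Average within mice, and calculate intensity loss as 100 × (1 − seeded mean / control mean). Intensity is likely to agree better than percentage positive. If both decline, plan around the smaller loss and the variation between animals, and keep both antibodies in the main experiment.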